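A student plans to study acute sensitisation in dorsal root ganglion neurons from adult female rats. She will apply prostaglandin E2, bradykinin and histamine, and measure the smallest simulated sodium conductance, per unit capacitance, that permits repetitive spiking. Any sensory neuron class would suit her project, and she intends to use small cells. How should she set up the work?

**What could her choice cost?**
She could miss the effect. In males, small cells' thresholds decrease by at most a third, versus half to two-thirds above 30 µm.

**How is each change calculated?**
She measures threshold at each condition's own rheobase and subtracts exposure from baseline, retaining cells that reach zero.

**Which cells suit females?**
That isn't established, so she pilots about eight per size class alongside time-matched solvent controls. If neither class exceeds drift, she checks mediators and recording conditions. Otherwise she takes the clearly stronger responder, or either if they match.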